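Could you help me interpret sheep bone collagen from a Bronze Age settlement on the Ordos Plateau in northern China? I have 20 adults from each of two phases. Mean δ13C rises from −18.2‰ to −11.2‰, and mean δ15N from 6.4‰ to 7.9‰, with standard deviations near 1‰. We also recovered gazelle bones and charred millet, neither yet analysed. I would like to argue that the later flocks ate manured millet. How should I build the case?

Collagen records the plants an animal ate, whether or not anyone grew them. Wild C4 herbs raise δ13C just as millet does, and they can naturally exceed neighbouring C3 herbs in δ15N. In semi-arid northern China, allow about 2.3‰, or roughly 1–5‰ depending on species. Grazing alone could therefore lift both your values, so remove its contribution first.

1. Set the wild offset, D, equal to C4 δ15N minus C3 δ15N. Ideally, compare plants within the same unmanured sites, weighting species by what sheep eat. Collect generously, since one species can have a regional standard deviation approaching 3‰. Meanwhile, use 2.3‰.

2. Convert δ13C to a C4 fraction, f. Provisional collagen endpoints of −21‰ and −7‰ give f = (δ13C + 21)/14, or 0.2 and 0.7. If the forages have different nitrogen concentrations, N4 and N3, replace f with f × N4 / (f × N4 + (1 − f) × N3).

3. Predict the natural rise as D × (f2 − f1). Yours is 2.3 × 0.5 = 1.15‰. Trophic enrichment cancels between comparable adults.

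4. Subtract this from your observed 1.5‰, leaving 0.35‰. Carry through the uncertainty in D, diet and both means. Sampling alone contributes about ±0.6‰ at 95% confidence. Offsets of 1–5‰ move the residual from +1.0‰ to −1.0‰. Try zero and negative offsets too.

5. If the residual is indistinguishable from zero, as it provisionally is, report that wild forage suffices, although millet feeding remains possible. A clearly positive residual would make manuring a candidate, alongside dry or dung-enriched pasture and physiology.

Your conclusion depends mostly on D. The default rests on limited modern leaf data, and findings elsewhere are mixed, so check it locally. The slope of δ15N against C4 fraction in your gazelles estimates D, and the charred millet will show whether the crop itself was enriched.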